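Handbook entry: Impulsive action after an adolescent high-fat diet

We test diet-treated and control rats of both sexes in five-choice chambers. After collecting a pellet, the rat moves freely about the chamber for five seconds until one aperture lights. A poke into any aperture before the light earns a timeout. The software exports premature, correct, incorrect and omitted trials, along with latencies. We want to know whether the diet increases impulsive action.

A hasty count of early pokes could understate a diet effect if rats had to hold their snouts in a port until the cue, because it would miss withdrawals followed by a quick return. Our rats move freely while waiting. They have no hold to break, so the usual premature-response score is the right one.

1. Count each rat's trials with an aperture poke before the light, since this is how the task defines a failure to wait.

2. Divide by the sum of premature, correct, incorrect and omitted trials, then multiply by 100. This keeps rats that run more trials from appearing more impulsive.

3. Compare diets, accounting for sex and repeated sessions, because sessions from one rat are not independent.

4. Plot individual scores, since a few extreme rats can shift a group mean.

5. Compare completed trials and latencies, because learning, motivation or motor ability can also alter responding.

6. Report the difference in percent premature responses with its confidence interval, so readers can judge its size and precision.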